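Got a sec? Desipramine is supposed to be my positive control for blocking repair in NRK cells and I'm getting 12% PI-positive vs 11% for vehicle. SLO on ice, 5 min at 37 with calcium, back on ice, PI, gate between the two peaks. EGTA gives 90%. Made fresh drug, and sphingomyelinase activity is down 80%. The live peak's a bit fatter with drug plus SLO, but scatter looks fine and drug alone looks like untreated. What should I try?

Try regating the files you have, because that fatter live peak may be your effect. Cells that have removed most of their pores take up only a little PI, so a partial block can shift the live peak without pushing cells over a gate in the valley. EGTA only shows you what complete failure looks like.

Partial blocks don't look like this in every system, so check by overlaying drug plus SLO and vehicle plus SLO on a biexponential axis, using singlets. Set the threshold at about the 99th percentile of the live peak in the matching PI-stained, no-SLO control, then report negative, dim and bright fractions, along with the median PI of everything below the bright peak. A reproducible rightward shift would support impaired repair, especially as drug alone looks normal. With sphingomyelinase down 80%, I'd leave the desipramine treatment as it is.

If the shift is small, repair is probably catching up within five minutes on the remaining enzyme or through pore shedding. Run your current SLO dose alongside two and four times as much, stopping at 1, 2, 5 and 10 minutes. Look hardest at 1 to 2 minutes, at doses where vehicle cells are just beginning to fail. Keep the gate, the PI concentration and the time from staining to acquisition identical, since leaky cells keep accumulating dye on ice.

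Should that show nothing, image FM1-43 entry during warming, which is more sensitive to a delay. Acid sphingomyelinase siRNA would give you an independent check that repair depends on the enzyme under your conditions.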